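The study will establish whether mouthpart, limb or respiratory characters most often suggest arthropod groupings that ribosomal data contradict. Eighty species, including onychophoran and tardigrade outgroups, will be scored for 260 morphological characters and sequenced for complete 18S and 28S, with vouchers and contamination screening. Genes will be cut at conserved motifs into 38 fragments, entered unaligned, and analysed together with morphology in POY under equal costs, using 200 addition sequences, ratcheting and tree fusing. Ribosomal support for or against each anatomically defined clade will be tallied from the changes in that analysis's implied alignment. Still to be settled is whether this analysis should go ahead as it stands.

The tally is meaningful only if the ribosomal evidence is free to disagree with anatomy. Misidentified or contaminated sequences could create false disagreement, but vouchers and screening address that. An inadequate search could do likewise, although 200 addition sequences with ratcheting and fusing are a reasonable effort for eighty species. Cutting at conserved motifs fixes some homologies beforehand, yet these are the least doubtful positions and favour no particular anatomical system.

The homologies inside the 38 fragments are a different matter, because they do not stay fixed during the search. Direct optimization reassigns nucleotide correspondences and indels for each candidate tree, and here that tree is chosen partly by the 260 morphological characters. Whenever anatomy tips the choice towards a clade, the length-variable regions of 18S and 28S are fitted as cheaply as possible to that clade. The implied alignment records this fit. Changes read from it can then appear to be ribosomal support for a grouping that the sequences alone would never have recovered, while contrary signal is absorbed into alternative gap placements.

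Thousands of nucleotides might seem enough to swamp morphology under equal costs. At strongly resolved nodes they probably are, but the disputed deep arthropod nodes often have weak ribosomal signal and ambiguous alignment, so a few anatomical characters can decide them. Nor would the distortion cancel across systems. A large, correlated suite of mouthpart characters, for example, could win its nodes and thereby appear least contradicted, while the losing respiratory groupings would be judged against an alignment fitted to their rivals. That puts the intended ranking itself at risk.

The analysis should therefore not proceed as written. Sampling and sequencing can stand, but the ribosomal data should be aligned without morphology, guided by secondary structure, and each anatomical clade assessed against that separate analysis, with unresolved nodes counted as uninformative. The dependence in the original tally is beyond reasonable doubt, though whether it would actually reorder the three systems is unknown.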